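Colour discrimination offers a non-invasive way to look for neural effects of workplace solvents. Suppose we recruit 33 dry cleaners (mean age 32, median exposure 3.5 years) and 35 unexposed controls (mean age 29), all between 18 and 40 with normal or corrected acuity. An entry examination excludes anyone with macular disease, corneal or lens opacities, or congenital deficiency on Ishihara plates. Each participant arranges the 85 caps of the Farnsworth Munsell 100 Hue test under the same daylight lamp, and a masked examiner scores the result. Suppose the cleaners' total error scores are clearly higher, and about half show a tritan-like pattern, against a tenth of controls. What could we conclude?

I start with what the 100 Hue test assumes about the observer. Its caps were chosen to form small hue steps for people with ordinary ocular media under daylight. Reading errors as neural therefore relies on the light reaching the retina with a normal spectrum. A yellowed lens absorbs short wavelengths and can produce blue-yellow errors with a healthy retina, and excluding opacities doesn't strictly exclude yellowing.

Do these participants have suitable lenses? Very probably they do. Lens density rises slowly through early adulthood, and test performance is near its best in the twenties and thirties. To move the tritan-like proportion from a tenth to a half, I would expect to need roughly decades of additional lens ageing, whereas the groups differ by three years and nobody is over 40. Solvents or heavier smoking might accelerate yellowing, but the effect would have to be dramatic, after a median exposure of only 3.5 years, while leaving the eye examination unremarkable. That seems unlikely.

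I also wonder whether the cleaners might just sort less carefully, since the test assumes a patient, cooperative observer. That could raise total scores, but careless errors should mostly scatter around the hue circle. They would not readily produce a fivefold excess of errors patterned along one axis. The shared lamp and masked scoring remove the obvious procedural sources of such a pattern.

I would conclude that these dry cleaners have poorer colour discrimination, predominantly blue-yellow and most likely acquired, since inherited tritan defects are far too rare to explain it even though Ishihara plates miss them. The finding reasonably supports a solvent-associated effect on the neural visual system, including the retina, and lens differences are an improbable explanation. It does not distinguish retina from later pathways, show that the change is permanent, or by itself prove that solvents caused it.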